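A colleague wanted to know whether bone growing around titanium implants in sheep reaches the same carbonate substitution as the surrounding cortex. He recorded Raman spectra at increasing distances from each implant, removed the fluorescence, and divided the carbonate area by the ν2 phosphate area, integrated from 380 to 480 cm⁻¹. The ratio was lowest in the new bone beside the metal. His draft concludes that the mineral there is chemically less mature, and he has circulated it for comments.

Recalculate the denominator with a fit that separates phosphate from matrix before drawing this conclusion. The chosen window includes an organic shoulder near 393 cm⁻¹, extending over about 380–410 cm⁻¹. Counting it as phosphate depresses the ratio most where mineral is scarce, which could produce or exaggerate the trend beside the implant. A tighter window still admits organic signal, and moving the baseline onto the shoulder discards genuine phosphate.

1. Take 375–500 cm⁻¹ as the fitting range. Remove any lingering background with a line anchored at 370–378 and 495–505 cm⁻¹, clear of both the shoulder and the organic band at 520–545 cm⁻¹.
2. Describe the mean spectrum with five non-negative Gaussians. Restrict the organic centre to 388–397 cm⁻¹. Start the others near 420, 430, 450 and 460 cm⁻¹, with width limits that stop them spreading into the shoulder. Adjust these settings to suit the data.
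3. Refit every location, allowing little movement from the mean centres and widths.
4. Calculate each phosphate area as 1.0645 × height × full width at half maximum, and add the four. Leave the organic component out, and assign no meaning to individual phosphate components.

Next, inspect 380–410 cm⁻¹ for structured residuals, confirm that different starting guesses give the same sum, and check that the organic area follows amide III. Spare bone deproteinised with sodium hypochlorite should need just four Gaussians. An EDTA-demineralised piece will reveal the shoulder's shape and, scaled to amide III, estimate the organic signal still beneath the phosphate. These controls are worthwhile because the approach rests on few specimens and lacks independent calibration.

Record the ν1 width too, since poorer crystallinity raises relative ν2 area, although this mainly matters against highly crystalline apatite. Should the fits prove unstable, integrate 410–460 cm⁻¹ over the same baseline and declare the remaining bias. Then replot the ratio against distance and see whether the trend survives.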